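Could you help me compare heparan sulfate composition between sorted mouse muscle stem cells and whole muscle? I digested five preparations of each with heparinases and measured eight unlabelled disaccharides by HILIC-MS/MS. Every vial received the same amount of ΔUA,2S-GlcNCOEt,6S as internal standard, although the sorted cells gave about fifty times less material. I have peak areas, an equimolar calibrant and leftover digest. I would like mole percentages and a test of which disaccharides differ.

A quick comparison could show a false enrichment of ΔUA,2S-GlcNAc,6S in the stem cells. Your internal standard closely resembles this disaccharide and can contribute background to its signal. A fixed contribution takes a larger share of a small sample and lowers every other percentage. Its size may depend on lot and instrument, so measure it before testing anything.

First inject solvent blanks and replicate blanks containing only internal standard, extracting all eight analytes. Vary the spike, since background that scales with it comes from the standard.

At your working spike, calculate R as summed analyte fragment area divided by internal standard area. Using a calibrant well above background, calculate:

amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank).

These amounts are semi-quantitative. Mark signals indistinguishable from the spiked blank as not detected, and compare percentages over the disaccharides measurable in both groups.

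Finally, dilute a muscle digest to the stem cell level, keeping the final spike concentration unchanged. If its uncorrected ΔUA,2S-GlcNAc,6S share climbs, input alone can mimic a biological difference.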